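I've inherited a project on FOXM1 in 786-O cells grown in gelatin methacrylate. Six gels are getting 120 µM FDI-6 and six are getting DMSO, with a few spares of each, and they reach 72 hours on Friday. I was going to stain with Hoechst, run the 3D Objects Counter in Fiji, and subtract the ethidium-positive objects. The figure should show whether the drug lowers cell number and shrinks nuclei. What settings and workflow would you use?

Base Friday's count on a whole-cell stain. Near this dose, be prepared for roughly half the cells to show no nucleus with Hoechst. Most may exclude ethidium as well, so neither of your channels would register them, and you would overstate cell loss. Fragments would distort the count in the opposite direction. That proportion is not well established across cultures, and the following workflow will give you your own.

First, give the live gels 30 minutes in calcein-AM (2 µM) and ethidium homodimer-1 (4 µM). Add Hoechst 33342 (5 µg/mL) at minute 22. Image all three dyes plus transmitted light.

Second, run the object counter on calcein, without reference to Hoechst. Accept elongated and branching shapes. Include dead cells marked by ethidium, and mark for review any dim bodies found by transmitted light alone.

Third, enter every body once in your table. Where cells cannot be told apart, log a colony and its size in a separate table, without estimating its cells from nuclei.

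Fourth, threshold Hoechst on its own and allocate each piece to the body containing it. Note the number of pieces, their combined size, and whether the nucleus is whole, fragmented or undetectable. Bodies lacking signal stay in, with NA for nuclear size and shape.

Fifth, calibrate detection against background and DMSO cells at comparable depths, but choose the minimum object size after viewing treated cells, so that small nuclear remnants survive filtering.

Sixth, plot cell total, fraction fragmented and f for each gel, where f is the number with undetectable nuclei over the cell total. Place nuclear size beside f, since it says nothing about those cells.

To validate, compare both groups with blinded hand counts of bodies, and scroll through the stacks for nuclei in other planes. DMSO should give almost no empty bodies. Image one treated spare without dyes to see whether the drug fluoresces. Fix another for lamin staining, because an unstained nucleus may still be present. Finally, avoid calling the calcein-positive cells proliferative, as the dye does not test division.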